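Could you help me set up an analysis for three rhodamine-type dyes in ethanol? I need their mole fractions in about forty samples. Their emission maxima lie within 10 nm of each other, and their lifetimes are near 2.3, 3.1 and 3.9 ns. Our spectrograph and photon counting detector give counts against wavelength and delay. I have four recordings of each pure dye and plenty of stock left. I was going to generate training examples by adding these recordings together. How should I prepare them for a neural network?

The crucial choice is to normalize each wavelength separately and leave out the dim ones. Using one factor for a whole recording preserves small spectral differences that are easy to learn but may not carry over to real mixtures. The network can then miss a dye entirely despite excellent synthetic scores.

1. Make sure the references use the same ethanol as the samples, because solvent affects brightness and lifetime.
2. Subtract background and start each decay at its peak. A 10 ns window with 100 ps and 1 nm bins suits your lifetimes.
3. At matched exposure, divide each reference by its concentration to obtain P_k. Leave the brightness differences intact.
4. Generate M = Σ f_k P_k over the full range of fractions f_k summing to one, drawing on different replicates. Do this before normalizing, or your labels will stop being mole fractions.
5. Fit lifetimes channel by channel and find where replicates begin to disagree widely. Remove those dim channels with one permanent mask, since normalization would amplify their noise.
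6. For each matrix, fit a smooth polynomial A(λ) through the channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). Confirm that every decay starts near 1.
7. Flatten X and train the network to predict the fractions. Give real samples the same cropping, mask and normalization rule.
8. Use your spare stock to make known mixtures, and compare this model against one using whole-matrix scaling. Look especially for disappearing components.
9. Overlay those mixtures' spectra and per-channel lifetimes on their synthetic counterparts to see which agree. Cross-check the fractions with lifetime phasors corrected for brightness.

Treat this as a starting point. Its evidence base is small and does not separate the benefit of masking from that of normalization, so quote the accuracy you find in step 8. If you later use dyes with clearly distinct spectra or similar lifetimes, preserve the spectral information.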